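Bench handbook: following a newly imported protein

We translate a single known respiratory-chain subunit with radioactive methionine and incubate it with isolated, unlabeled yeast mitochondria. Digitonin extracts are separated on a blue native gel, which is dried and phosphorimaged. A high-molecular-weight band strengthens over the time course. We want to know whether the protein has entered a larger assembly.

A hurried immunoblot reading can mistake anti-HA background for a complex, which is why such blots need untagged cells. Here detection uses radioactivity, so antibody background cannot arise.

1. Read the band as incorporation into a larger assembly, because the added protein supplies the label.
2. Quantify it over time as usual. An untagged strain would add nothing.
3. Keep the routine control without membrane potential. Native gel results vary among labs, and this checks that your band depends on import.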